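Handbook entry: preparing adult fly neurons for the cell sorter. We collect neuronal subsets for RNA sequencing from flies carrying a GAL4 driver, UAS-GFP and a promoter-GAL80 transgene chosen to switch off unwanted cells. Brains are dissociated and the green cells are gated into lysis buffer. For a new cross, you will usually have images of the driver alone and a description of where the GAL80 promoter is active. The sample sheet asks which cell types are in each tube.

Fill in the sheet from images of the final genotype. Subtracting the promoter's reported pattern from the driver's pattern tends to remove too many cells on paper, and the sorter will collect the unexpected survivors along with your targets.

1. List each cell group, its driver strength, and whether it contains the native protein corresponding to the GAL80 promoter. Promoter maps made with GAL4 benefit from amplification, so they can include cells that make too little GAL80 to matter.
2. Pencil in loss where the protein is present and the driver is moderate, and retention where the protein is undetectable. Flag the most strongly driven cells as possible survivors, because GAL80 must bind GAL4 to inhibit it.
3. Before booking the sorter, image intact brains of the exact genotype and copy number beside siblings without GAL80. This step matters most, since dissociation destroys the anatomy. Identify cells with an independent stain, such as PDF, PER or CRY for clock neurons.
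4. Score fibres as well as cell bodies. One missing cell can hide within counting variation, whereas a missing projection is easier to recognise.
5. If unwanted cells stay green, try a second GAL80 copy or a GAL80 specific to them. Image again, because neither remedy is guaranteed.
6. Label the tube with every group that remains green, since each can contribute RNA.

Even native protein does not guarantee repression. With DvPdf-GAL4, one copy of Cry-GAL80 turns off the fifth small ventrolateral neuron (s-LNv) and the CRY-positive dorsolateral neuron (LNd). It spares the PDF-positive s-LNvs, which contain CRY, and apparently the CRY-negative LNds. A tube labelled "CRY-negative LNds" would therefore also hold PDF neurons.

That pattern rests on qualitative imaging, and too little GAL80 relative to GAL4 is its likely but unmeasured cause. Repeat step 3 whenever the driver, insertion or dosage changes.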